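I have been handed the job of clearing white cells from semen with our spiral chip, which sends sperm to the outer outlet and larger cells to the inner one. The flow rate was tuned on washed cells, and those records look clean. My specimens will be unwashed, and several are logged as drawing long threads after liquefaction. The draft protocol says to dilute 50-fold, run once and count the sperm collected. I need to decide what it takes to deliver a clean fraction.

I must recirculate the outer output, starting with four passes and discarding the inner output each time. Even at this dilution, viscous semen can push most leukocyte-sized particles outward while sperm focus normally, so my sperm count would falsely reassure me. The first pass or two mainly condition the fluid, apparently by clearing gel-like material, and later passes purify. That explanation is unconfirmed. I will spike a test aliquot with fluorescent 10-µm beads, count them after every pass, watch for their return to the inner wall, and then verify with real leukocytes.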